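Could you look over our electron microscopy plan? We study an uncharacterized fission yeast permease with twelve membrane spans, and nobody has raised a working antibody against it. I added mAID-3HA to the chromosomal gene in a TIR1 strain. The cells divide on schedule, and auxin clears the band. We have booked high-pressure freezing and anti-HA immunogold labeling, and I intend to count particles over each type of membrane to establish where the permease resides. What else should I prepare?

Make a second knock-in carrying only 3HA, with the same parent, terminus and linker, and assign residence from that strain. Gold particles locate the fusion precisely, but a degron can strand most of a permease early in the secretory pathway, even where a small epitope is tolerated. Division may continue because a little protein still arrives.

Freeze both strains without auxin and compare each compartment's share of background-corrected particles. If they differ, provisionally trust 3HA and reserve mAID for depletion. Evidence for this effect is limited, so the comparison is your test in yeast.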